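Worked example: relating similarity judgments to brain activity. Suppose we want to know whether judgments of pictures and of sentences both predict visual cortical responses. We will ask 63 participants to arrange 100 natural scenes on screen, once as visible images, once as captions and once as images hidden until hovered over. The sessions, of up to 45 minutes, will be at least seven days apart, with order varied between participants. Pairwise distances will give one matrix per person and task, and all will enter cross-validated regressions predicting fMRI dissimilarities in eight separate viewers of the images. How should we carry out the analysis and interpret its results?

I'll start with the amounts. One hundred scenes give 4,950 pairs, and 45 minutes allows 27 seconds per item. That is enough for a full arrangement and some refinement, since each placement sets many distances. Reading and hovering are slower, so those matrices may be noisier, but pooling 63 people should recover their shared structure. This matters more for ranking tasks than for showing that each predicts something.

Could memory of the images drive the caption arrangements? Picture recognition easily survives a week, but reproducing a layout of 100 items is far harder, and the gist people retain is largely what the captions supply anyway. Carry-over would have to provide nearly all the predictive structure to change the answer, which seems unlikely. With balanced orders, roughly 21 people will do captions first, giving me a direct check free of image exposure.

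Then I compare predictors with data. There are 63 matrices per task, or 189 altogether, against 4,950 distances that come from only 100 scenes. Splitting pairs at random would put the same scenes in training and testing, so I'd hold out whole scenes. An 80/20 split leaves 3,160 training pairs and 190 test pairs, with the crossing pairs discarded.

I'd normalise the matrices and fit a regularised or non-negative regression for each task, viewer and visual region, using identical repeated splits and tuning only within training data. I'd correlate held-out predictions with the fMRI dissimilarities, compare them with the noise ceiling, and assess uncertainty over scenes and the eight viewers. Joint models would then separate shared from unique prediction, with the hidden-image task indicating the cost of seeing items one at a time.

If both picture and caption judgments predict held-out responses, and the caption-first group agrees, I'd conclude that both capture similarity structure present in visual cortex. That could reflect shared scene content, and would not show that visual cortex encodes language. The design can answer the question as planned.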